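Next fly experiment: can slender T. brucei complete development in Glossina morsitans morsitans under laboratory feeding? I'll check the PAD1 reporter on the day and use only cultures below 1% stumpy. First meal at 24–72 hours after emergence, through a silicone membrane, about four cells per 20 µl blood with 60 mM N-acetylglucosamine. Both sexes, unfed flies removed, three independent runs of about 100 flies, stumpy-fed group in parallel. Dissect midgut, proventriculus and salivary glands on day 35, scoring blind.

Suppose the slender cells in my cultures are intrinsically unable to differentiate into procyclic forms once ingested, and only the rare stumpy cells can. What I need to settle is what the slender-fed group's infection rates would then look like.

The useful starting number is how many flies swallow a stumpy cell. Four cells per meal at under 1% stumpy gives fewer than 0.04 per fly, so at most about 4% of flies receive one, or twelve of your 300. In the stumpy-fed group, about 98% receive at least one. Your dose is low enough that contaminants cannot saturate the assay.

Most single cells will also fail to establish. As a rough illustration, if four stumpy cells infect 30–50% of midguts, each has about a 9–17% chance. Your contaminants would then infect at most about 0.4–0.7% of slender-fed flies.

I did wonder whether N-acetylglucosamine could make the gut permissive enough to produce misleading positives. It can raise establishment, especially in these already susceptible young flies, but it cannot supply a missing ability to differentiate. Cells stuck as bloodstream forms would die long before day 35. Even if it let every stumpy cell succeed, you would only reach that ceiling of about 4%.

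New stumpy cells could also arise between the reporter check and feeding. However, you would need roughly ten times the permitted contamination to get even 4–7% infected at the efficiencies above. At about 200 cells/ml there is essentially no density signal, and feeding takes minutes while stumpy development takes many hours. A few already committed cells might escape the reporter, but that many is unlikely in a low-density culture.

Under your supposition, expect the slender-fed group to be almost entirely negative, with roughly zero to two infected midguts among 300 flies, no more in the proventriculus, and most likely no infected salivary glands. The stumpy-fed group should show substantial infection. Slender-fed rates approaching those of the stumpy group would therefore contradict the supposition, so your design can distinguish the two outcomes.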